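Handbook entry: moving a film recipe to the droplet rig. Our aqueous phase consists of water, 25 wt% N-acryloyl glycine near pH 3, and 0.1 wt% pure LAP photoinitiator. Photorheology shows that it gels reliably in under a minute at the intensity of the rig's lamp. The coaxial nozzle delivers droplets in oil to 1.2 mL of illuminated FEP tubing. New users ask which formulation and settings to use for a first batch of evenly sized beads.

Carrying over the working film recipe is the usual first move, and here it is correct. That shortcut causes trouble when the initiator comes blended with surfactant, as in water-dispersible TPO powder, because a film loading can then lower interfacial tension enough to cause jetting. Pure LAP dissolves without any such carrier, so there is no surfactant dose to cut.

1. Prepare the solution as written, including 0.1 wt% LAP, because it already gels reliably at this light intensity.

2. Begin near 60 µL/h of aqueous phase and 3000 µL/h of oil, then adjust until dripping is steady. Suitable flows differ between devices.

3. Divide the illuminated volume by the total flow to confirm that exposure lasts at least ten film gel times. These settings give about 24 minutes, which leaves ample margin.

4. Measure about 100 beads in oil, aiming for a diameter coefficient of variation below 10%. If they are small and uneven, slow the oil, since high flow alone can cause jetting.

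5. Confirm conversion by FTIR, because a round bead may still contain unreacted monomer.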